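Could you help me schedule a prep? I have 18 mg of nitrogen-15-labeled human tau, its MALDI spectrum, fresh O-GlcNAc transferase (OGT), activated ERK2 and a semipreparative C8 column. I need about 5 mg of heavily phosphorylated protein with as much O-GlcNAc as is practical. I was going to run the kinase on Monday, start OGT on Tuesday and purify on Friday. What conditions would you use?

Move the kinase to the end, and allow a second week. Your column can select sugar-rich tau only before phosphorylation, so Friday's run would probably enrich nothing. Starting with ERK2 buys about 1.4 times the glycosylation, but finishing with it preserves enrichment and costs hardly any phosphate.

Give 0.8 mM tau three days with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C. Heat for 15 minutes at 75°C, spin, and collect narrow C8 fractions over a 25-minute gradient of 20–40% acetonitrile in 0.1% TFA.

For each fraction, subtract your starting MALDI mass and divide by 203 Da to get sugars per molecule. Save the best fractions. Lyophilize the rest, desalt into ammonium bicarbonate, lyophilize again, and repeat the reaction and separation. Together, the two enriched pools should hold about a third of your input, which just covers your needs.

Desalt that material and incubate it at 100 µM with ERK2 and Mg-ATP for five hours at 37°C. Then heat, spin, desalt and dry all of it.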